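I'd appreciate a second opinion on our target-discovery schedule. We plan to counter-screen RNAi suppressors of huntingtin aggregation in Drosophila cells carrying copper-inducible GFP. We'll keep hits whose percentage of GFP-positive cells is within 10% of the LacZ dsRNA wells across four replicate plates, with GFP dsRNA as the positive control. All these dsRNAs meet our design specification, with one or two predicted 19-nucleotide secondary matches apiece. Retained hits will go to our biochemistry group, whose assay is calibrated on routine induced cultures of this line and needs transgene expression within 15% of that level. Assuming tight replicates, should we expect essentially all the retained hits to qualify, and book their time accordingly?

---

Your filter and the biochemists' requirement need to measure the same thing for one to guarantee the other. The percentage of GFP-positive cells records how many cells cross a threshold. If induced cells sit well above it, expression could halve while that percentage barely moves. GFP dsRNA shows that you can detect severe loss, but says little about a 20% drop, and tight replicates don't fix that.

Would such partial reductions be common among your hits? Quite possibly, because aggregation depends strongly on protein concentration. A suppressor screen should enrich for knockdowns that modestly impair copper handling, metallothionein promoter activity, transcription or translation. Would switching to intensity be enough? Only if LacZ wells express like the routine cultures your biochemists use, and nothing on your plates tests that. The LacZ dsRNA also has one or two 19-nucleotide matches, so it could silence a host gene and lower GFP itself. Hits that lower expression equally would then look normal. If LacZ sat at 80% of routine expression, for example, your 10% window would admit hits at 72%, however tight the replicates.

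So don't book on that assumption. First run a small plate with untreated cells, LacZ and an unrelated control dsRNA without predicted matches, all induced identically, and measure GFP per cell over independent runs.

If all three agree well within your tolerance, LacZ is a sound reference. If only LacZ is low, replace it and retest the retained hits. If both dsRNAs are equally low, suspect the treatment itself, which the biochemists' calibration would need to reflect. Book time for hits measured within 15% of untreated induced cells.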